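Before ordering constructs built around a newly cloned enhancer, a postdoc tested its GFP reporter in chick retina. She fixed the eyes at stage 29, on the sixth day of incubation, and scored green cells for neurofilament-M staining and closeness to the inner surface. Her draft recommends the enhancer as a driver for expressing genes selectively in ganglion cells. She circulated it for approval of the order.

The order should wait until the green cells are identified more securely. An enhancer active in young amacrine or horizontal cells could pass both of her tests. Those cells also head for the inner surface, and every class of retinal neuron makes neurofilament-M briefly as a precursor. Adding RA4 would repeat the error.

She should label central sections from stage-matched eyes for Islet1 (beginning at 1:50), Prox1 (1:5,000) and choline acetyltransferase. In thin confocal slices, she should inspect green cells at every depth and accept only those with Islet1 and neither of the other two markers. Prox1 screens out horizontal cells, while choline acetyltransferase catches early cholinergic amacrine cells lying among the ganglion cells. Dividing accepted cells by all green cells estimates the driver's selectivity in each embryo.

The cholinergic contribution at this age is unknown, so Brn3a on adjacent sections is a useful second opinion. She should also make sure accepted cells lack AP2α. The purchase is justified if nearly all green cells qualify, though selectivity at later ages needs its own test.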